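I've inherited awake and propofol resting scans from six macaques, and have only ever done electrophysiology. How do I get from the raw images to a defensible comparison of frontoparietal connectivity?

Use AFNI's macaque resting-state demo as your starting pipeline, and treat each animal as one observation.

- Check the records for propofol dose, ventilation and contrast agent, since MION and BOLD scans aren't directly comparable.
- Convert with dcm2niix, align to the NMT template using @animal_warper, and preprocess with afni_proc.py. Inspect every alignment.
- Regress motion, white matter and CSF signals, censor movement, filter around 0.01 to 0.1 Hz and match usable duration between states.
- Preselect frontal and parietal CHARM regions, then average their Fisher-transformed correlations per animal and state.
- Plot all six differences and run a paired permutation test (the smallest two-sided p is 0.031).

Awake animals move more, so confirm the result with stricter censoring, and with and without global signal regression. Artefacts can survive regression and mimic connectivity, so also compare with and without removing hand-labelled ICA noise components, though that can cost neural signal. Propofol's vascular effects remain a caveat.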